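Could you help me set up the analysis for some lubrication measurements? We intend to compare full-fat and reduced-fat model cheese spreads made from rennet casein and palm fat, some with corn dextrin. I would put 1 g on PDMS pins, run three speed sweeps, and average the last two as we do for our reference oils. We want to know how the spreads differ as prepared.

Your last two sweeps would both measure spread that has already been rubbed. With these materials, one sweep leaves the boundary peak lower and narrower, although recipes with only dextrin replacing fat shift less. Your oil routine would thus alter the comparison itself.

Run several fresh aliquots per recipe, cleaning between them, and keep the sweep numbers distinct. Watch whether the high opening peak reappears on reused pins. If it doesn't, condition them and start again. If it does, compare the recipes by their average first sweep, and report the second and third on their own.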